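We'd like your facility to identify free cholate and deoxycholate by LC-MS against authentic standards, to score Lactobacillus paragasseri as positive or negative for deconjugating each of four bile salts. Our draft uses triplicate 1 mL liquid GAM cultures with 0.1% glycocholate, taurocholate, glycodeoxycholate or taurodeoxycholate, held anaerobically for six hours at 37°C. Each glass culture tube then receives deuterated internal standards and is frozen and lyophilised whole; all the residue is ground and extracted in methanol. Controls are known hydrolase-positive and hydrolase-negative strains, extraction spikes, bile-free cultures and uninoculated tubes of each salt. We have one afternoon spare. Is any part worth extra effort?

Free cholate or deoxycholate in a culture tube could have come from somewhere other than bacterial hydrolase. The conjugated salts may contain some free acid, or break down slightly during handling, but the uninoculated tubes of each salt would show both. GAM contains animal digests and could bring its own bile acids, which the bile-free cultures cover. Conjugates can fragment in the ion source, but they separate chromatographically from the free acids, and authentic standards fix the retention times. The hydrolase-negative strain shows what background remains with cells present.

An empty chromatogram needs a different set of explanations. My main worry would be that lactobacilli acidify the medium, so the liberated acids, especially deoxycholate, precipitate or stick to cells. Sampling supernatant could then make an active strain look negative. Here, though, the whole tube is dried and all the residue goes into methanol, so precipitated and cell-bound product is included. Glass limits losses to the vessel, and the deuterated standards and extraction spikes would reveal poor recovery or ion suppression.

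Could the product be made and then consumed? Lactobacilli are not expected to carry out the dehydroxylation that turns cholate into deoxycholate, and minor side reactions are unlikely to erase the signal. At 0.1%, the substrate is around 2 mM, so even one percent conversion gives about 20 µM product, comfortably within reach of LC-MS. That margin also makes six hours reasonable, even if the deoxycholate conjugates slow growth. The positive strain confirms that the incubation and workup can reveal activity. A negative would still mean no detectable deconjugation under these conditions, which is the ordinary meaning of such a score.

A time course or substrate mass balance would help in comparing rates, but you want four yes-or-no calls, with each salt tested separately and in triplicate. I don't see either addition changing those calls.

No part of this needs the spare afternoon. Run the draft as written.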